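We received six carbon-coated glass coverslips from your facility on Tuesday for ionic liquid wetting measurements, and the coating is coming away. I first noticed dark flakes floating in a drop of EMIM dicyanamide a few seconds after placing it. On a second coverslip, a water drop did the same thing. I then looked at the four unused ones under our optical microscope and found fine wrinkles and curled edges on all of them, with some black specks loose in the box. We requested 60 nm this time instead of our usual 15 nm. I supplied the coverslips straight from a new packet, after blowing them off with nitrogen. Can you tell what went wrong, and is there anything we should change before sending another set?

The most likely cause is that the 60 nm coating is peeling under its own stress. Carbon adheres weakly to glass, and the stored energy driving it off grows with thickness. The wrinkles on the unused coverslips show that it was failing before you added any liquid. The drops then crept underneath and floated it off. Please don't use the remaining four for measurements, since even areas that look intact may lift.

Residue on the glass probably contributed. New coverslips often carry an organic film that nitrogen won't remove. A problem with our coating run, such as overheating or poor vacuum, is also possible, and we should check that at our end.

For the next set, I suggest the following:

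- Return to 15 nm. A continuous film of that thickness is enough for wetting measurements, which depend mainly on the outermost surface.
- Sonicate the coverslips for about ten minutes each in dilute laboratory detergent, deionized water and isopropanol, then dry them with nitrogen. Finish with a few minutes of oxygen plasma or 15 minutes of UV-ozone, ideally just before coating.
- If you need 60 nm, ask for 3 to 5 nm of chromium or titanium underneath, preferably without breaking vacuum, and for the carbon to be deposited in short bursts with cooling pauses.
- Send a few spares, and transport them dry in a holder that touches only the edges.

The quickest way to separate the causes is to have cleaned and uncleaned coverslips coated together at 15 nm, then repeat at 60 nm. Failure only at 60 nm points to stress, failure only on uncleaned glass points to residue, and failure throughout points to our process. Inspect each under the microscope the next day and try a water drop on a spare.

If thick films still lift, polished glassy carbon avoids adhesion problems altogether, though its contact angles may differ from those on your earlier coatings.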